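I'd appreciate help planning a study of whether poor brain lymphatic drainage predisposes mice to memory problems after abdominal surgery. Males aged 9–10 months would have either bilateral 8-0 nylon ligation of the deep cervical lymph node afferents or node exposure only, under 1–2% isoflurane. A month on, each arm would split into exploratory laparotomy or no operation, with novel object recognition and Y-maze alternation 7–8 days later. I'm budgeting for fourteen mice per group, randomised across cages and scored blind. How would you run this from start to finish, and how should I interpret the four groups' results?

Let's draw four boxes: sham alone, ligation alone, sham plus laparotomy, and both operations. Now we imagine reaching the wrong conclusion with healthy-looking controls. What could the neck sham have missed?

One candidate is that ligation swells the brain, and we mistake that for vulnerability to surgery. We would need enough retained fluid to disturb behaviour five weeks later. But cerebrospinal fluid has other exits, including routes to superficial cervical nodes and along the spine, and water exchanges readily with blood. Slower clearance of large solutes is much likelier than sustained oedema. Our ligation-only box would also reveal any deficit caused by the ties alone.

The other candidate is a missed afferent or collateral drainage, which would give us a false negative in a perfectly healthy mouse. Flow would have to be largely preserved in a good share of animals. Well-placed bilateral nylon ties make that unlikely, and a terminal cisterna magna tracer lets us confirm it.

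So we go ahead with the 56 mice. We ligate or expose under matched anaesthesia, wait a month, then perform a laparotomy with fixed duration and bowel handling, keeping the animals warm and matching analgesia across groups. We follow weight and wounds, habituate to the arena on day 6, run the Y-maze and then object familiarisation on day 7, and test recognition on day 8. We record arm entries and total exploration, then finish with the tracer and tissue collection.

For each score, we test the ligation-by-laparotomy interaction. If laparotomy costs ligated mice more than shams, poor drainage predisposes them to impairment after surgery with anaesthesia. Equal drops suggest no added vulnerability, even if ligation lowers the baseline, provided that ligation alone hasn't already brought scores to chance. Fourteen per box can reveal a large interaction, while a null result would leave a modest one open.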